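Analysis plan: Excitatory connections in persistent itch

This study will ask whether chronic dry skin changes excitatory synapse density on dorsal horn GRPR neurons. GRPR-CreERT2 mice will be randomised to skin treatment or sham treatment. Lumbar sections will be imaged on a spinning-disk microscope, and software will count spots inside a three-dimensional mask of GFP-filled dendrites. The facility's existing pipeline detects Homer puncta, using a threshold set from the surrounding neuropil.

The primary outcome will be PSD95-tagRFP puncta per micrometre of dendrite, compared between groups with the mouse as the unit. Homer is barely detectable at many GRPR synapses despite strong staining nearby, so the existing pipeline would undercount them. We will therefore co-inject Cre-dependent PSD95-tagRFP and GFP vectors, induce with tamoxifen, and detect red spots in the spines and shafts of dendrites expressing both. Because the tag may miss or alter synapses, we will check spine labelling, apposition to glutamatergic boutons, and spine density against fill-only controls.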